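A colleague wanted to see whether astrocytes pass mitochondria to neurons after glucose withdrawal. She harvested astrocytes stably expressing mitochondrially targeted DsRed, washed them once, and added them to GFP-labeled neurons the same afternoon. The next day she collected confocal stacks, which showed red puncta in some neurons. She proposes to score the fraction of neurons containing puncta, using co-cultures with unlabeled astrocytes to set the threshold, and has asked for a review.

Her preparation is sound, and she can score the images as proposed. Mixing cells on the day of labeling causes trouble when the donors have been loaded with MitoTracker. Those cells continue to shed dye after rinsing, which colors the recipients' own mitochondria, so they need roughly a day in dye-free medium first.

These astrocytes, however, make their own label. DsRed is a protein imported into mitochondria, and it does not diffuse across membranes as a small dye does. A day of waiting would remove nothing, so one wash and same-afternoon plating were appropriate.

She should fix the red threshold from the unlabeled co-cultures and apply it unchanged to every condition. For each candidate punctum, she should use orthogonal views to establish that it lies within the green neuron, since astrocyte processes can run just above or below it. Dividing the number of neurons with internal puncta by the number examined gives the fraction she wants, which she can compare between fed and deprived neurons across independent cultures.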